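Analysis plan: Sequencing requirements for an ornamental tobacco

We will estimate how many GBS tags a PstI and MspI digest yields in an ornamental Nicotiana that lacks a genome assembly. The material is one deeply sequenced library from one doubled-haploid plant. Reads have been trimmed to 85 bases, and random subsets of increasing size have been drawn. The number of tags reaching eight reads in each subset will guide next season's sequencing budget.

We will run ustacks normally on each subset, count loci with at least eight reads, and budget near the point where that count levels off. Shared tags can vanish when cstacks merges samples, particularly deep ones, which would justify reclustering pooled consensus sequences with `ustacks -m 1` and collapsing allelic tags at 98% identity. Here, each count comes directly from a single homozygous plant. Nothing is merged between samples, and there are no alternative alleles to separate, so the ordinary locus counts answer the question.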